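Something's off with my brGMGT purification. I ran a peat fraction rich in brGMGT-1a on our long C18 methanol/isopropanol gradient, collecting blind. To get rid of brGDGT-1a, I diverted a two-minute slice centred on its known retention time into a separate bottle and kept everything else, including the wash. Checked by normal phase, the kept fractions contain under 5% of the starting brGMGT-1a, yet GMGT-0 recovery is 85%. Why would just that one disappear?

Your brGMGT-1a is most likely in the bottle with the brGDGT-1a, so don't discard it. Although they separate widely by normal phase, on C18 brGMGT-1a can elute less than a minute after brGDGT-1a, inside your slice. GMGT-0 runs a few minutes ahead of its own unbridged equivalent, but it is larger than brGDGT-1a and elutes later, so it would have escaped the cut. Its good recovery also argues against general handling losses or degradation.

1. Check the diverted slice first. Dry it down, rinsing the bottle well with dichloromethane/methanol, redissolve in 99:1 hexane/isopropanol and run about 1% by normal phase. Look for m/z 1020 at the brGMGT retention times, since the earlier brGDGT-1b has the same mass. Compare it with an equivalent proportion of the starting material.

2. If it's there, purify that slice by normal phase. Your analytical silica method with hexane/isopropanol will do, using repeated injections to avoid overloading. The brGDGT-1a comes off well before the brGMGTs, and the C18 step will already have removed much of the peat matrix.

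3. Set the collection windows with a scouting injection at the intended load, allowing for the difference in tubing delay between detector and outlet. Collect 30-second fractions across the target region and check them before pooling. Flow injection is a quick screen, but confirm the pool chromatographically.

4. If it isn't there, check for material left undissolved in the bottles and injection vial by sonicating them with dichloromethane/methanol. Then spike a little starting material into an aliquot of the kept fractions. A weak or displaced brGMGT peak would point to suppression or a retention shift, calling for dilution or a wider acquisition window.

For the next batch, I'd remove brGDGT-1a by normal phase first and use C18 only as a final polish. If you have to collect from C18 alone, split a little flow to the MS, follow m/z 1020 and 1022, and take 10 to 15 second fractions, expecting to trade some yield for purity. Look for a double peak, presumably isomers, on or just behind the brGDGT-1a tail, and keep both parts. Spacing and splitting may differ with your gradient and peat, so confirm each by normal phase.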